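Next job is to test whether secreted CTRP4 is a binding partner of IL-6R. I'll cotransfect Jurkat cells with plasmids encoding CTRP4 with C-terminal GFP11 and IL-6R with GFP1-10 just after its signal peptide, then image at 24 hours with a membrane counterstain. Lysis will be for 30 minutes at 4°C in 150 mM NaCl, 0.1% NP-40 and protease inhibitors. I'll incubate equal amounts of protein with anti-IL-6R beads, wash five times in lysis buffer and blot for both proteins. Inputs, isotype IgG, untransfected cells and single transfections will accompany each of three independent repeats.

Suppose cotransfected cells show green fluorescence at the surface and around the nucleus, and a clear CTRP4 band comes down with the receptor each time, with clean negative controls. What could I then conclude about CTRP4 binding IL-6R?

The interpretation depends on what holds the two proteins together. GFP1-10 and GFP11 assemble spontaneously, without needing their fusion partners to interact, and once assembled they essentially do not come apart. Here GFP1-10 is on the receptor's luminal, later extracellular, end, and CTRP4-GFP11 passes through the same ER and Golgi lumen. Over 24 hours they have ample opportunity to join, so I would expect perinuclear and surface fluorescence even if CTRP4 had no affinity for IL-6R.

The pull-down is not independent evidence. Assembled GFP will survive 0.1% NP-40 and five washes, so the receptor will bring CTRP4 down through the tags in every repeat. My controls would still be clean, because single transfections lack one fragment, untransfected cells lack both, and isotype IgG does not capture the receptor.

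Could overexpression in Jurkat cells produce an association absent from primary T cells? That would limit the physiological claim if I had shown binding, but these tags would link the proteins in primary cells too.

I should repeat the pull-down with non-associating tags, such as FLAG and HA, alongside an unrelated secreted protein. Giving that control protein GFP11 would reveal how much signal the original tags generate. Direct binding needs a test with purified CTRP4 and IL-6R ectodomain.

As designed, I could conclude that both fusions are expressed and their GFP fragments meet, but not that CTRP4 binds IL-6R.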